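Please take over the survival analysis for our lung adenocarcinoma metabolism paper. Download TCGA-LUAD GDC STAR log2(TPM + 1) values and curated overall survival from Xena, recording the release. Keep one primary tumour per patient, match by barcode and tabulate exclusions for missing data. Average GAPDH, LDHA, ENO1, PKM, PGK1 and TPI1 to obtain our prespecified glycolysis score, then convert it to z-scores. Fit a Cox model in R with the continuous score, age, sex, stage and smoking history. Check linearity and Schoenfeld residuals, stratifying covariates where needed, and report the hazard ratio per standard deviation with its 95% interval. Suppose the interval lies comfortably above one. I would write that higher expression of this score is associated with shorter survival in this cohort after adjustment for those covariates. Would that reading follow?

The useful question is whether an interval comfortably above one could be spurious even with satisfactory model diagnostics. Those checks cannot tell whether the right samples entered the analysis. Adjacent normal tissue or duplicate tumours would distort the estimate, but keeping one primary tumour per patient and matching by barcode deals with both. The curated endpoint and recorded release also limit the risk of inconsistent follow-up data.

The score could be misleading if one abundant transcript, such as GAPDH, swamped the others. However, you are averaging logged values, so each gene's influence depends on its variation rather than its absolute abundance. The genes were prespecified and the score stays continuous, which leaves no room for a favourable cutpoint to manufacture an effect. Converting to z-scores changes only the units of the hazard ratio.

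Residual plots also cannot reveal what bulk expression represents. A high score may partly reflect tumour purity, proliferation, hypoxia or particular driver mutations. That would matter if you claimed that glycolytic flux in cancer cells shortens life, or that the score adds information beyond every known prognostic factor. Your sentence claims only an association between expression and survival after named adjustments, and it would remain true if any of those features explained the link.

Missing smoking or stage information could make the analysed patients unrepresentative, but your exclusion table will show who remains, and you confine the claim to this cohort. Overall survival includes deaths from other causes, which is consistent with your wording. A hazard ratio that changes over time, or a curved relationship with the score, is already covered by your planned checks, and stratifying on a covariate still adjusts for it.

I would go ahead as planned. If the interval and diagnostics come out as you suppose, I am confident that your reading follows, and the risk of misleading readers is low because the sentence claims no more than the model estimates.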